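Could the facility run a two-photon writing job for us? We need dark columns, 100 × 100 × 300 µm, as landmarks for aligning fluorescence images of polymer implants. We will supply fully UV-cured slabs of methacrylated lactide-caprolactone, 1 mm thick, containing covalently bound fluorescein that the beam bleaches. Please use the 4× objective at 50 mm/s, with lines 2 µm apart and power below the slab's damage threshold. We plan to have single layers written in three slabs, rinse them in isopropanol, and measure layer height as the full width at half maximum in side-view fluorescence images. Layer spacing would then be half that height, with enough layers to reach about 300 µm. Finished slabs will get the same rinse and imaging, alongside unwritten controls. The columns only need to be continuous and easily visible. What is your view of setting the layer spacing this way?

A single layer is a useful guide only if it behaves like a layer within the finished column. In ordinary two-photon polymerisation I would doubt that, because a thin, weakly cured layer can shrink or wash away during development while a stack survives. Your slabs are already fully cured, and the beam only bleaches dye attached to the network. The mark should therefore neither dissolve in isopropanol nor fill in by diffusion. Any swelling should be similar in test and finished slabs, since both get the same rinse.

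The 4× objective will give a focus that is long in depth, so I expect fairly thick layers, and measuring them is better than calculating their height. Imaging blur could inflate that measurement, but a side view puts the height along the microscope's better resolved direction, and halving it leaves a useful margin. Your test layers also use the actual speed and line spacing, so they will reveal weak bleaching or gaps between lines before we write any columns.

Overlapping layers will expose some material more than once. That should only deepen the bleaching, which suits a landmark, and at a power below the damage threshold I expect little heat to carry over between layers. Focusing can worsen with depth, but a low-aperture beam is fairly tolerant over 300 µm of clear polymer.

The one thing I would not take for granted is that a micrometre of stage travel equals a micrometre inside the slab. With an air objective, refraction moves the focus roughly one and a half times as far as the stage, whereas your side view measures the physical height. If uncorrected, the layers would sit about three quarters of their height apart. I would still expect them to merge, but the column could be nearer 450 µm tall than 300 µm.

I am confident that half the measured height is a sound spacing for continuous, visible columns, and I am happy to run the job that way. When programming it, I will make sure the refractive index correction is applied to the vertical steps.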